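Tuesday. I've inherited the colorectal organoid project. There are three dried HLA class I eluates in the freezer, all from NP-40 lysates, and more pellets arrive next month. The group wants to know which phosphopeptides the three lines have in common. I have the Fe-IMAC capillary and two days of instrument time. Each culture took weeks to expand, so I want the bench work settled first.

These eluates come from stripping antibody beads that sat in detergent lysate, so my peptides probably share their tubes with NP-40, polymers, β2-microglobulin, and DNA. My reflex is C18, but that could keep the ion-suppressing material and discard hydrophilic peptides. I'll use a hydrophilic interaction (HILIC) tip. That choice matters most.

First, though, DNA could block the capillary. Each tube gets an hour at 37 °C with 5 U Benzonase in 100 µL of 20 mM Tris, pH 8, plus 2 mM MgCl₂. Histones may linger, so next month I'll digest at lysis (100 U/mL, 2 mM MgCl₂, no EDTA). Then I'll spike phosphopeptide standards and dry.

For each tip I need 10 µL polyhydroxyethyl aspartamide (12–20 µm, 200 Å) over glass fiber, packed at 350 × g. My binding solvent is 90% acetonitrile with 20 mM ammonium formate, pH 3. The rinses, 100 µL apiece, are 0.5% formic acid, binding solvent, 200 mM ammonium formate, and water, followed by two binding solvent equilibrations.

I'll take the peptides up in 10 µL of 200 mM ammonium formate before adding 90 µL acetonitrile. After loading and a 100 µL binding solvent wash, I'll elute with 2 × 100 µL of 50% acetonitrile/0.2% acetic acid. I mustn't substitute unbuffered formic acid, which frees retained proteins.

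Carboxylates would compete for iron, so I'll dry down, dry twice more from methanol, and esterify in the hood with 80 µL anhydrous 3 M methanolic HCl. I'll stop at 15 minutes to limit side products, dry, and repeat.

An unenriched aliquot will show polymer ladders, β2-microglobulin, and how much peptide I have to enrich. That goes onto Fe-NTA in 50 µL of 1:1:1 methanol/acetonitrile/0.01% acetic acid at 0.5 µL/min. My search needs +14.0157 Da on Asp, Glu, and C-termini, and the standards will report recovery and conversion.

The gain over C18 isn't firmly established, so any spare eluate gets split between both.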